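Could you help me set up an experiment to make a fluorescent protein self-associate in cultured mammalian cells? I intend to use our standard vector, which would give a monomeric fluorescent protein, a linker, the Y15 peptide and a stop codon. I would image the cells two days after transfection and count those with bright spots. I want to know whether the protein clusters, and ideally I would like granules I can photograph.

Change the construct before you clone it, because a fluorescent protein ending in Y15 clusters only weakly. Add a second readout too, since a tagged monomer can cluster without making any spots.

1. Build start, Y15, short glycine linker, protein, HA, stop. If you need the N-terminus free, build start, protein, linker, Y15, HA, stop. Use HA itself as that tail, as its sequence may matter.
2. Leave the tag at fifteen residues, because shortening it weakens assembly.
3. Prepare an untagged control and one with a proline substituted at the center of the tag to disrupt its β-strand.
4. Record emission parallel (I∥) and perpendicular (I⊥) to polarized excitation, and subtract untransfected-cell background from each. Calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is your detector correction. Neighboring fluorophores exchange energy, which lowers r.
5. Set the images beside the numbers. A smooth signal with lowered r means clusters below the resolution limit. A smooth signal with control-level r suggests assembly failed, so examine tag position, expression and whether the fusion is intact.
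6. Back this up by co-precipitating two differently labeled fusions or by pelleting lysates. Much of a clustered monomer can stay soluble.
7. For your photographs, co-express Y15-tagged tetrameric Azami-Green. The cargo's own oligomerization governs visibility, and the tetramer makes granules that recruit tagged monomer. With mCherry, expect somewhat under half to be recruited, with wide variation. These granules barely recover after bleaching, so do not describe them as liquid.

The position and length effects are known for superfolder GFP in HEK293 cells, and the oligomerization effect for Azami-Green, so steps 4 to 6 are your check on any other cargo. Start with the N-terminal fusion, judge it by anisotropy and images together, and add the scaffold for the pictures.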